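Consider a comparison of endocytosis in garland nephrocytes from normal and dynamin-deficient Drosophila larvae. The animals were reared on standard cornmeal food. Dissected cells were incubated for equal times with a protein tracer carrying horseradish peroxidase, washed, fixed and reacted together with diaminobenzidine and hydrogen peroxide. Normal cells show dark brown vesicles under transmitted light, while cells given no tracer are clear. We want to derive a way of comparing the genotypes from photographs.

Start with what makes a vesicle visible. If the background intensity is B and the intensity through the vesicle is I, its contrast is C = (B − I)/B. Differences in contrast can be attributed to the cells only if the absorbing material was formed under the same conditions.

In nephrocytes from silver-fed larvae, those conditions include light history. The inclusions can remain yellowish until UV browns them, so each cluster needs an equal exposure, about 10 seconds from a mercury lamp through a DAPI cube, before photography.

Here the absorber is oxidised diaminobenzidine, and no silver was supplied. Peroxidase has already produced the brown deposit in a reaction shared by both genotypes. There is no pale silver to convert, so ordinary brightfield imaging is appropriate.

It follows that we should hold B constant by fixing the lamp and camera settings, without saturating the background. Photograph several depths, merge them, and apply one contrast threshold chosen against the tracer-free cells. Calculate stained area divided by cell area, average within each larva, and compare genotypes with larvae as the replicates.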